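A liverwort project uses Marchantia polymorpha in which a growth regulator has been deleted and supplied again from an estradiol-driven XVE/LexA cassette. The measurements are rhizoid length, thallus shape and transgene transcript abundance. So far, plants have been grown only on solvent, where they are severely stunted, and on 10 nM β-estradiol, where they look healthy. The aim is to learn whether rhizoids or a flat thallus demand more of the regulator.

The customary tenfold dilution series cannot order two thresholds that fall within one step.

To see why, let dose d produce activity A(d), and let each process appear when A crosses its own requirement. Provided A rises with d, threshold doses have the same order as activity requirements, even without proportionality. Phenotypes can therefore supply the ranking when transcripts are too scarce for RT-qPCR to resolve.

Two thresholds differing by a factor r are sure to be separated only if neighbouring doses differ by less than r. In moss, r can be about two, and all transitions can fall below 1 nM. Hence start with 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM.

Next, A levels off at a dose that depends on the line, possibly below wild-type activity. Add 5 nM and 1 µM to test for that ceiling. If 1 µM increases expression or rescue, titrate between 1 nM and 1 µM.

The low range comes from one moss construct and may not transfer to liverwort. Find where your phenotypes change, then recentre with twofold steps.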